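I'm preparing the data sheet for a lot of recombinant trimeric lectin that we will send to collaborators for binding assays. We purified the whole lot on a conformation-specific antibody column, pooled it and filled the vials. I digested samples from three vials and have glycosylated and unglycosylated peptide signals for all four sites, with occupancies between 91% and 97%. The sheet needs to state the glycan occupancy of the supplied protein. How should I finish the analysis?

Report the occupancies you measured, with no correction or extra purification. Your samples came from the vials your collaborators will use, so they represent exactly the population on the data sheet.

A conformation-specific antibody causes trouble when its eluate is used to describe all the trimer that cells secrete. It can favor more heavily glycosylated molecules, even at sites distant from where it binds, and that broader question calls for tag capture and size exclusion. In your case, whatever the column selected is the product itself.

1. Calculate glycosylated signal / (glycosylated signal + unglycosylated signal) for each site in each vial.
2. List the four sites separately, giving the mean and range across vials.
3. Explain that the range reflects vial and analytical variation within a single lot.
4. Title the table "Site occupancy of antibody-purified trimer," and include the lot number and MS method.

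Once your usual peptide identification and signal quality checks pass, the sheet is ready to send. Measure future lots from their own final vials in the same way.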